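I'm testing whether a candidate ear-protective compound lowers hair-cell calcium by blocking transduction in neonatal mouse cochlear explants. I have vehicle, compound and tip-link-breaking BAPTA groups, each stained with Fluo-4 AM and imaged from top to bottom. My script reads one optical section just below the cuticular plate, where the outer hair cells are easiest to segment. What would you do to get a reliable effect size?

Move your measurement deeper. Your chosen section crosses the zone where Fluo-4 AM seems to lodge in organelles, even with brief loading at room temperature. That dye stays fluorescent when transduction ceases, so an effective blocker could look inactive. Reslice the cells lengthwise, average intensity between mid-soma and just inside the base, avoiding puncta identically in every group, and normalize to vehicle. Losing tip links roughly halves this signal in chick. Mouse may differ, so check apex-to-base profiles in your vehicle and BAPTA groups first.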